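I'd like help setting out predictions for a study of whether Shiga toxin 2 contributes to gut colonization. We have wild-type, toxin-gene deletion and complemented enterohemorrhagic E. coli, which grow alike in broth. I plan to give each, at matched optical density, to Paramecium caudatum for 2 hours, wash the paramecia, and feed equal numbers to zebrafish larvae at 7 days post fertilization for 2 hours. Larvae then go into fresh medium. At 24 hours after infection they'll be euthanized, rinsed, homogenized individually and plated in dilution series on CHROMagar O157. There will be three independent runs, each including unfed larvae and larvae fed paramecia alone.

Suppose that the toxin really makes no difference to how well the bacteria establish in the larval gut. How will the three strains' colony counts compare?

The count at 24 hours depends on how many live bacteria a larva swallows and how well they then establish. You have supposed that establishment is equal, which leaves delivery. Could the toxin change survival inside the paramecia? It would have to impair their feeding or digestion within a few hours, and by enough to show against larval counts that commonly vary tenfold or more. That seems unlikely. Shiga toxin 2 is released mainly by the small minority of cells whose prophage is induced, washing removes free toxin, and the three strains should have the same envelope and acid resistance when they enter the food vacuoles. With matched inputs, equal growth and equal numbers of paramecia, the doses should be similar, and plating a lysed sample of the washed paramecia would give you the dose to report.

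Both control groups should yield no colonies with the typical mauve O157 appearance. Expect the wild-type, deletion and complemented strains to give similar counts per larva, with broadly overlapping distributions on a log scale and no consistent ordering across the three runs.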